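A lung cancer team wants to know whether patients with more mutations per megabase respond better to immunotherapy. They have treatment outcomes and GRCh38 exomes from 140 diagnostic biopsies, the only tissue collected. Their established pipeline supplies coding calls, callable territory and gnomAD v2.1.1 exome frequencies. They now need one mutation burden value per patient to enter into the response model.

Most analysts would discard variants above 5% and count the rest. But tumors contain both acquired and inherited variants, and a lookup removes only those it lists. Ignoring errors, it follows that survivors = somatic + inherited listed below cutoff + inherited unlisted.

The last term can include very common alleles, however precise the listed frequencies are. To shrink it, normalize calls and remove anything exceeding 5% in any current ancestry-matched exome, genome or local database. Upgrading may raise removals by tens of percent, but evidence is limited, so compare releases on identical calls. Rare inherited variants will still inflate the burden.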